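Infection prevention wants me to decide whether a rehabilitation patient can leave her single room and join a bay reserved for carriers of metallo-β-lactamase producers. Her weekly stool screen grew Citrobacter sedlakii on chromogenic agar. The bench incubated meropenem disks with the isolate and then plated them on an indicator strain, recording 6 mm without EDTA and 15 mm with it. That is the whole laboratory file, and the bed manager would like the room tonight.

Approving the move now could put a patient with no carbapenemase beside people from whom she could acquire one. Growth on screening agar does not prove resistance. The disk assay uses so many cells that this species' serine enzyme, SED-1, may consume the meropenem, while EDTA may restore the zone by suppressing the bacteria. The evidence is sparse, and nobody knows how often this happens.

My advice is that she stays in her room on precautions while I establish the enzyme class. I will order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with a matching metalloenzyme gene would confirm the original reading, and placement could then follow the gene found.

Otherwise I need the inactivation test repeated with imipenem and imipenem-relebactam disks, alongside serine and metalloenzyme controls. A zone restored by relebactam would favor a serine enzyme and argue against that bay. An unclear response means sequencing.

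I must not clear her early either. An IMP-27 producer can have low carbapenem MICs, test susceptible to ceftazidime-avibactam and be missed by Xpert Carba-R. Ending precautions has to wait for the inhibitor or sequence evidence.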